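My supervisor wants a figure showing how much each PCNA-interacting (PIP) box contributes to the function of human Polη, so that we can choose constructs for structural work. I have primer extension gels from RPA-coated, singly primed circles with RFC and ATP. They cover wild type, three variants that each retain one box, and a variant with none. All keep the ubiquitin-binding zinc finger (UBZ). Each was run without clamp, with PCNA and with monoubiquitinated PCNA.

The ranking depends on what I call zero contribution. My first thought is "same as without PCNA", but that is wrong. Polη with no boxes is inhibited by both clamps, probably because loading blocks access to the primer end, and its UBZ cannot stimulate without a PIP box. I should not discard that preparation as faulty, because it supplies my baseline.

For every protein, I will calculate R as the fraction extended beyond a fixed length with clamp, divided by that fraction without clamp. First I will check that basal activities match our reference, wild type has R above one, and the triple mutant has R below one with both clamps.

Then I will plot each single-box variant's R beside the triple mutant's R for the same clamp. PIP1 or PIP3 alone should sit only marginally above one with PCNA, yet that means it has overcome an inhibition. PIP2 alone should fall below one with PCNA and rise slightly above one with the ubiquitinated clamp.

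These expectations rest on limited qualitative evidence, so I need replicates before ranking close values.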